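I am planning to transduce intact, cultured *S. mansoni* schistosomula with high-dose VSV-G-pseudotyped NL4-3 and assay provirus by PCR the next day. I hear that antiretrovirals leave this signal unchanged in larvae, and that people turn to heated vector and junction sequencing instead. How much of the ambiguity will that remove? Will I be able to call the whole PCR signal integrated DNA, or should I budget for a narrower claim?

Put your effort into finding junctions where the last CA of the long terminal repeat runs straight into worm DNA. That is the mark of integrase, and together with a heat-sensitive signal it is your best bet for showing integration. This workable approach removes your dependence on inhibitors, which leave the larval signal undiminished even though drug-free larvae carry integrations. It will not explain that insensitivity or show that every copy you amplify is integrated.

Here is the order of work.

1. Give one batch of larvae DNase-treated vector, and another an equal dose held for two hours at 65°C. Assay early and late cDNA after 24–48 hours, expecting roughly background values with heating. One ambiguity remains here: heat can stop entry too, so DNA delivered inside intact particles could also be heat-sensitive.

2. Use two independent anchor sets to preamplify from the vector to abundant host retrotransposons. Quantify with vector-specific qPCR, and divide by the copies in unamplified DNA at the same dilution. Look for a clearly larger ratio with active vector.

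3. Sequence the junctions, keeping those with a vector end and 30 or more uniquely mapped host bases at mapping quality 30. Deduplicate, then combine sites within 250 bases.

4. Count the direct CA joins on their own. Only around one junction in ten will qualify. The others stay unresolved, since they could come from host repair, library artifacts or integrase events with indistinct boundaries.

Should heating leave the signal standing, or sequencing find no junctions, look first for leftover plasmid or unintegrated DNA. Any inhibitor arm needs a mammalian comparison with identical stocks and PCR, and should be dropped if only those cells respond.

Budget for the narrower claim. Say that integration occurred if you obtain both heat sensitivity and CA junctions, and present CA junctions, other junctions and total signal as three separate results.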